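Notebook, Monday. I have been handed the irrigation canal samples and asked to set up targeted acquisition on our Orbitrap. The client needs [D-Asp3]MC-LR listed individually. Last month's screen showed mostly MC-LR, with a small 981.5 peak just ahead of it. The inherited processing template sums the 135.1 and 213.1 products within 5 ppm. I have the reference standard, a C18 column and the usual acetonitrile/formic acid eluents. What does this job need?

I should build the assay on 981.5 → 539.3, with 375.2 as the qualifier. My reason is all that MC-LR, which may come with dmAdda variants, each short of one Adda backbone methyl. Some elute practically on top of my target. Their precursor and both template fragments have the same formulas as the target's, so resolving power buys me nothing. I could get a convincing peak and still report too much.

My chosen fragments depend on where the methyl is missing. The variants move them to 553.3 and 361.2, so I will extract those traces too, along with 585.3, their counterpart to the target's 599.4. [Dha7]MC-LR also yields 539.3, so I need it resolved. MC-LR marks roughly where it runs.

The selective ions are weaker, which means new quantitation limits and possibly more concentrated extracts. The variant assignments lack authentic standards, and I cannot assume they are in this canal. I will calibrate 539.3, 375.2 and 135.1 separately and compare real samples. If only 135.1 reads high, I will suspect hidden isomers.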